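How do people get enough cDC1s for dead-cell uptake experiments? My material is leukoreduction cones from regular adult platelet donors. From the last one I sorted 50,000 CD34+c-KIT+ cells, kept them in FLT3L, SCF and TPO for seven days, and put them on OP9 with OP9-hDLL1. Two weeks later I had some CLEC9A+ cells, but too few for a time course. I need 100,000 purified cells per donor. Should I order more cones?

Change the culture first. Platelet donors aren't mobilized, and their progenitors often do poorly under conditions designed for cord or mobilized blood. Your feeder-free week may be producing no growth at all, and OP9 is likely limiting what follows.

Drop that week and swap plain OP9 for mesenchymal stromal cells (MSCs) from human bone marrow. Keep OP9-hDLL1 for its Notch ligand. The swap is worth something like a tenfold gain in viable cells, bringing overall expansion near 100-fold, and more of them carry cDC1 markers.

1. Lift the feeders with 0.05% trypsin one day early, then irradiate them (MSCs, 16 Gy; OP9-hDLL1, 30 Gy).
2. Combine them 3:1 in 96-well round-bottom plates, so each well gets 2,250 MSCs and 750 OP9-hDLL1. The medium is IMDM with 10% fetal calf serum, 50 µM β-mercaptoethanol and penicillin/streptomycin.
3. Wait 24 hours, carefully wash out whatever hasn't stuck, and put 1,000 CD3−CD19−CD34+c-KIT+ cells in each well straight from the sorter.
4. Add FLT3L (100 ng/mL), SCF, TPO and GM-CSF (each 5 ng/mL), IL-7 (1 ng/mL) and M-CSF (0.5 ng/mL).
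5. Do a half change with fresh cytokines at intervals of six to seven days.
6. Try a few harvest dates from day 14 through day 21, and stick with the best.
7. Purify before the assay, since you'll also grow cDC2-like cells and strongly CD141+ monocytic cells.

You might get 40 to 50 loosely defined cDC1-like cells per progenitor, but only some will be XCR1+CLEC9A+. Measure your own gate, then use progenitors = 100,000 ÷ (gated yield per progenitor × fraction recovered by sorting). Scale by adding wells.

These amounts are working conditions and haven't been shown to be optimal. Experience varies among labs, and serum-free OP9 can also work, so run your next cone on both old and new feeders before committing.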